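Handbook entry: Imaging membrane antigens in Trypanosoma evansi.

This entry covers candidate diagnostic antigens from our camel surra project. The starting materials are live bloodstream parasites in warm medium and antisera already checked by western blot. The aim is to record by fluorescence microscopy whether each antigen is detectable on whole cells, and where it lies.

Cool the parasites before any formaldehyde touches them, and fix at 0°C. In the closely related T. brucei, warm fixation can conceal proteins under the VSG coat, apparently by cross-linking it shut. T. evansi also carries VSG, but the effect is an extrapolation here, so include step 5.

1. Dilute with five volumes of ice-cold PBS, pH 7.5, supplemented with 10 mM glucose and 40 mM sucrose. This cools cells quickly, while glucose discourages coat shedding.
2. Spin at 4°C, wash, and resuspend in the same cold buffer to remove serum without rewarming.
3. Add one volume of ice-cold 6% paraformaldehyde for 10 minutes at 0°C. Temperature matters most here, because Triton cannot restore access afterwards.
4. Wash twice, attach to poly-lysine, and apply 5% BSA with 0.1 M methylamine for an hour to block and quench. Stain at room temperature, since the coat is now fixed.
5. Compare against 37°C fixation, testing both preparations with and without 0.1% Triton at matched exposures. VSG and tubulin controls alone cannot reveal masking, because they stain after either fixation.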